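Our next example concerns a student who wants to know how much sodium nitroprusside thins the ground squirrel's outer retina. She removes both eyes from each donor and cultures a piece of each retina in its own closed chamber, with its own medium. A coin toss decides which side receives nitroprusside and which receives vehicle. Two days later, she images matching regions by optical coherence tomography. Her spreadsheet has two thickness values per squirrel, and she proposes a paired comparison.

Should we let her use the other eye as the reference? In a living ground squirrel, I would hesitate. There is some evidence that a damaging dose of nitroprusside injected into one vitreous can injure the opposite retina too. The reference then thins along with the treated tissue, and the difference understates the damage. That is when you need baseline scans and separate animals given only vehicle.

But look at when her drug was added. Both retinas were already out of the animal and in separate chambers. We do not know how injury reaches the second eye in life, but these pieces share no blood, nerves, or medium. Treating one cannot affect the other.

So her proposal is right. For each donor, she subtracts the treated thickness from the vehicle thickness. She reports the mean difference with its confidence interval, and uses a paired t test if the differences are roughly normal. Her sample size is the number of squirrels. Pairing removes much of the variation between donors, while the vehicle piece accounts for time spent in culture.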